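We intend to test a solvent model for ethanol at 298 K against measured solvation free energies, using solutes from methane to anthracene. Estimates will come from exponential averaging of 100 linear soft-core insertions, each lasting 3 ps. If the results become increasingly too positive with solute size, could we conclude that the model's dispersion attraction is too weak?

Size also determines how much must be moved in your fixed time. Hurried rearrangements cost extra work, which a finite one-way average seldom removes. Ethanol probably lingers within large growing solutes as water does, producing your positive trend even with perfect parameters.

Before blaming dispersion, repeat anthracene in both directions with enveloping distribution sampling added to soft-core. Negative s draws straggling configurations toward a moving energy offset, which should expel ethanol earlier and cut dissipation. Find the mean μ and standard deviation σ of U_B − U_A in the decoupled (A) and coupled (B) states. Sweep the offset linearly from μ_A to μ_B, counting it in the work, with s initially −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Lengthen the switches until the work distributions overlap, add μ_B to the Bennett estimate, and compare that value with experiment.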